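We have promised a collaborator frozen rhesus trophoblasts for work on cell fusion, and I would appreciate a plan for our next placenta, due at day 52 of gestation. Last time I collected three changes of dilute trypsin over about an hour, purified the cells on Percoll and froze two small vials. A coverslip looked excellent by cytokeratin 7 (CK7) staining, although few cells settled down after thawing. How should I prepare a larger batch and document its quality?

The biggest improvement should come from continuing to eight digests and shipping only the last five. People stop early to keep stroma out, but with mild trypsin at this gestational age, the plentiful cells that attach and freeze well tend to come late. Few vimentin-only stromal cells should remain after Percoll and plating.

Work through the following steps, digesting at 37 °C throughout.

1. Leave minced, washed villi undisturbed in 0.1% trypsin for 10 minutes, then in 0.2% for another 10.
2. Agitate them in fresh 0.2% trypsin for 30 minutes. Quench these first three harvests with serum and reserve them for comparison only.
3. Repeat that 30-minute digest five times. Allow the tissue to settle after each, collect the liquid and add serum to 10%.
4. Pellet these five harvests, combine them, and filter through gauze followed by nylon mesh.
5. Centrifuge on a 30%/65% Percoll step gradient for 20 minutes, then recover and wash the interface. Treat the early pool likewise.
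6. Seed a sample of each pool on collagen, and freeze the late pool in 10% DMSO.
7. After 24 hours, stain the samples simultaneously for CK7, vimentin and nuclei. Count 100–200 cells per field.

Report purity as 100 × (CK7-positive cells − cells with both markers) / total nuclei, aiming for at least 90%. Your previous coverslip could have looked excellent while being less than half pure, since the chief early contaminant carries CK7 as well as vimentin. Thaw one vial before shipping.

This schedule reflects one laboratory's experience, and the ideal dividing point is uncertain. If you change the trypsin lot or timing, evaluate every round separately for purity, yield, attachment and thaw recovery. Log cumulative digestion too, because a stronger start may move the useful window earlier than minutes 50–200.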